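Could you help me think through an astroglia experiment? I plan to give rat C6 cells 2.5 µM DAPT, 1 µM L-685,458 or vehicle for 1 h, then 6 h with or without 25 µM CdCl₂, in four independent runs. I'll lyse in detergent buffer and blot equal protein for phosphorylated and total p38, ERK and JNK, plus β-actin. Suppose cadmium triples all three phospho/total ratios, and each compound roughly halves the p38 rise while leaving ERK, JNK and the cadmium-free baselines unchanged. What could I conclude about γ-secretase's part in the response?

I first wonder whether the additions could simply reduce the cadmium the cells see. Serum proteins, medium salts and plastic can bind some, but they are common to every well. The inhibitors are not strong chelators, and even one-to-one binding would remove only 10% or 4% of the total cadmium. Their solvent, presumably DMSO, can scavenge radicals, but at a matched concentration of around 0.1% it cannot explain a difference from vehicle. Reduced exposure should also weaken the ERK and JNK responses, and those remain intact.

Next I consider what else the compounds inhibit. L-685,458 can act on signal peptide peptidase, but DAPT is much less active there, and the two are structurally distinct and bind γ-secretase differently. Both doses are conventional for blocking it in cells. An off-target explanation would need both to produce the same selective, similarly sized effect by another route, which seems much less likely than their shared target.

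Then I think about washing and lysis. Six hours of cadmium may loosen stressed cells, and detergent releases phosphatases that keep working unless the buffer is cold and contains inhibitors. To mislead me, though, cell loss or dephosphorylation would have to remove about a third of the phospho-p38 signal specifically in both drug groups while sparing phospho-ERK and phospho-JNK. That is unlikely with parallel handling, and phospho/total ratios already account for differences in kinase recovery.

I would conclude that γ-secretase activity very likely contributes to cadmium-induced p38 phosphorylation in C6 cells, with inhibition cutting the response from about threefold to about twofold at six hours. It appears dispensable for the ERK and JNK responses and for basal phosphorylation under these conditions. The remaining p38 rise could reflect a parallel pathway or incomplete inhibition. I could not yet say that cadmium activates γ-secretase, since its basal activity might be permissive, or that Notch is the relevant substrate.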